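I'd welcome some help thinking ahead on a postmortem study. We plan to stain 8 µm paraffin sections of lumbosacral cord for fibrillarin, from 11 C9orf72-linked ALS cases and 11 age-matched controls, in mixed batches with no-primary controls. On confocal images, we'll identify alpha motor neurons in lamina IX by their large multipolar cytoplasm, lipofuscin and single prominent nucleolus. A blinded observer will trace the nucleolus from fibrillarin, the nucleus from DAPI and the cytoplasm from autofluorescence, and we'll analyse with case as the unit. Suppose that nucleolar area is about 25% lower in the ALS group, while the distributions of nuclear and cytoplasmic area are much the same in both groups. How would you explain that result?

Let's first ask whether we have compared different cells. ALS removes large alpha motor neurons, so our sample could contain more gamma neurons or atrophic survivors. But enough small cells to lower nucleolar area by a quarter should also shift nuclear and cytoplasmic areas. Those distributions match, so this explanation is unlikely.

Next we check the preparation. Formalin can mask fibrillarin and shrink a traced outline, but it would take a consistent group difference in fixation, which we can check against bank records and staining intensity. Mixed batches spread retrieval and staining variation across groups. Paraffin shrinkage and off-centre cuts affect both groups, and lipofuscin fluoresces outside the nucleus, so none readily explains a selective 25% loss.

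We would therefore read this as a real reduction in the fibrillarin-defined nucleolus of surviving motor neurons, out of proportion to cell size. For roughly spherical nucleoli, it means about 13% less diameter and 35% less volume. Nucleolar stress with reduced ribosome production is a plausible explanation, potentially involving C9orf72 repeat RNA or arginine-rich dipeptide repeats. These measurements alone would not establish that mechanism, its timing or its specificity to C9orf72-linked disease.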